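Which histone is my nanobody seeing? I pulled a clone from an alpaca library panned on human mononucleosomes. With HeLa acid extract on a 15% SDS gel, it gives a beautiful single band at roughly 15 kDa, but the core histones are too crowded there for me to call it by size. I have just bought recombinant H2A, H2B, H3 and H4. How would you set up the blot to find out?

One band can contain two overlapping histones, which can apparently reassemble as SDS leaves the membrane. Your nanobody could therefore need H2A–H2B and leave every single-histone lane blank. Keeping your original gel conditions, run extract, each histone alone, H2A plus H2B, H3 plus H4, and all four, with matching amounts of each histone throughout (0.5–1 µg). If a pair reacts without its components, confirm by overlay (blot one partner, add the other or buffer, wash, probe) and by ELISA comparing complexes with subunits. How often this happens is unknown, but checking takes three extra lanes.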